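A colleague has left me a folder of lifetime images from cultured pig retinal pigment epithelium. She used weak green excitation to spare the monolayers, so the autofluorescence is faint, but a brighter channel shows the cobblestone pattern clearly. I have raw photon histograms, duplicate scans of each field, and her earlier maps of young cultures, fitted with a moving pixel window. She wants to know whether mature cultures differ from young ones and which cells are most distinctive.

Since she cares about cells and photons are scarce, one decay per cell makes sense. What I mustn't do is compare my new values with her old maps. In dim retinal recordings, pooling by cell gives longer mean lifetimes than window fitting, perhaps because a window catches too few late photons to define the slow tail. I could mistake that shift for maturation, so both ages need reprocessing.

First I'll segment the bright channel, smoothing only the copy used for outlines. I'll align the faint channel by shared fluorescence patterns and transfer the mask. After discarding incomplete cells and one-pixel borders, I'll sum the raw histograms within each outline. Where there are at least 300 photons, I'll fit two exponentials by maximum likelihood and take τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.

Can I rank cells by τ₂? No, because individual components repeat badly even after pooling, and they are useful only as image averages. Phasor coordinates are much steadier. For each histogram h(t), I'll calculate g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the laser repetition rate, and look for outlying cells on that plot.

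Next I need the offset in these cultures. The retinal evidence is thin and labs disagree, so I'll fit every field both ways and report the paired differences. A χ² near one won't establish agreement, and a flat plot of lifetime against brightness won't exclude an offset. I'll randomly discard photons until the cell histograms match window counts, which should lower τm if sparsity is responsible. A Bayesian refit will tell me whether the estimator matters too.

Finally, I'll compare the duplicate scans. Moving the mask one pixel should preserve cell values, while turning it 90° should ruin agreement. Her conclusion about maturation must rest on variation between independent cultures, however many cells I outline.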